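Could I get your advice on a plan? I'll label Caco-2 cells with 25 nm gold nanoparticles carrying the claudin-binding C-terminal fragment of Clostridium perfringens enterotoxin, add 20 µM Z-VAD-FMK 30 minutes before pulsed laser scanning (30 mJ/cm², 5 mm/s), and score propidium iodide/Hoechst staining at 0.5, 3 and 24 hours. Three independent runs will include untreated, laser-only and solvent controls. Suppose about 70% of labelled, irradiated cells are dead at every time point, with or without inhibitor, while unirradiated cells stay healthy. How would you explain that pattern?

The fragment binds claudins without forming the toxin's pore, so its job is to hold gold against the membrane. Laser pulses then heat the particles and can generate tiny vapour bubbles that tear that membrane. Propidium iodide enters once the barrier fails, whereas apoptotic cells generally exclude it for hours.

Could 20 µM Z-VAD-FMK for 30 minutes have left some caspases active? Possibly, but for that to hide apoptotic killing, the cells would have to go from irradiation through caspase activation to membrane failure within half an hour. That is implausibly fast in Caco-2. A slower caspase contribution should raise the death count at 3 or 24 hours without inhibitor, and yours stays flat. Nor does this look like transient poration, since survivable holes reseal within minutes.

So I'd explain it as rapid necrosis from direct photothermal and mechanical membrane damage, with no need for caspases. Provided the laser-only cells stay healthy, killing requires both gold and light. The surviving 30% probably bound too little gold or received less light.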